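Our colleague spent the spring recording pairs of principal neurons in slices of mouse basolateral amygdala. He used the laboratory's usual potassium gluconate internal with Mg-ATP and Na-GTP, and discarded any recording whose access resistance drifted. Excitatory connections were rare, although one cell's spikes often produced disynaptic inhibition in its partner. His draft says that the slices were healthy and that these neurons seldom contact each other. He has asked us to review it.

The draft supports a detection rate, but its claim about wiring is premature. In rat CA3, pipette ATP and GTP appear to hide excitatory connections, possibly by spilling during approach, while inhibition looks normal. That evidence is limited and may not extend to amygdala, so he should test it without borrowing a correction factor. He should alternate matched slices between his usual internal and one lacking both nucleotides, monitor rundown, and collect several hundred directions each. If the nucleotide-free connection fraction is higher, allowing for clustering by animal, his solution was concealing connections.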